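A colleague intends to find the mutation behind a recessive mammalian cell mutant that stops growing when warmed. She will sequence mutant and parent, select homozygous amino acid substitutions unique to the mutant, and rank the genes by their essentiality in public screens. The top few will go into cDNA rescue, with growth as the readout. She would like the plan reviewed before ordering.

That ranking could look convincing while omitting the causal gene. A complete loss can produce temperature sensitivity, as DIAPH3 loss does in mouse FM3A cells, and her filter would remove the truncation responsible. Screens run at 37 °C can also overlook a gene needed only at higher temperatures. How often this happens in other lines is unknown, but retaining candidates costs little.

She should add homozygous, mutant-specific truncations, drop the essentiality ranking, and shortlist by the general process that breaks down. Both variant classes should then enter rescue, against empty vector, in cool and warm cultures.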